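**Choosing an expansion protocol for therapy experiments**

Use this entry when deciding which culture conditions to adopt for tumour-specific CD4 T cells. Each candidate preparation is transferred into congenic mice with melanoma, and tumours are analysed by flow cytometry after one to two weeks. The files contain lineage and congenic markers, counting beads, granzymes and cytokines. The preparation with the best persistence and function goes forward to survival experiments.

1. Identify donors among live singlets by congenic marker alone. Many may now lack CD4, so requiring it can understate persistence.
2. Split them by CD4 afterwards, taking proportions from unstimulated tubes because restimulation can lower it.
3. Rank preparations on all donors, showing both subsets alongside. CD4-negative donors tend to kill better and co-produce fewer cytokines, so excluding them could eliminate your most cytotoxic preparation while exaggerating its polyfunctionality.
4. Measure the negative fraction for every preparation, because the evidence is limited and activation strength may affect it.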